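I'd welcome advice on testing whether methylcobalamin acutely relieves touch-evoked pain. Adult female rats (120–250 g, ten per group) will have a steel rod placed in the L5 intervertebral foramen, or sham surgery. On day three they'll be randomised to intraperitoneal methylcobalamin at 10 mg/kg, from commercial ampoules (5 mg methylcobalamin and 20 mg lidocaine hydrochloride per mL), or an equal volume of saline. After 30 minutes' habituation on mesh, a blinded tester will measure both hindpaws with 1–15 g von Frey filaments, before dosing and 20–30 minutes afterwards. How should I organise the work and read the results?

Start with what each rat would receive. Giving 10 mg/kg methylcobalamin takes 2 mL/kg of these ampoules, which also delivers 40 mg/kg lidocaine hydrochloride. Systemic lidocaine suppresses ectopic firing in injured sensory neurons and reduces tactile allodynia in rats at doses of this order or lower. Your 20–30 minute test falls within its action, and this dose may also cause sedation or unsteadiness that blunts withdrawal. Neither the sham group nor the opposite paw resolves this, because lidocaine can relieve allodynia while sparing normal thresholds.

The injection itself, or an excipient such as mannitol if present, might also shift thresholds. However, saline controls for the handling and volume, and a small amount of mannitol is unlikely to produce appreciable analgesia.

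As planned, thresholds will probably rise on the injured side, but you couldn't credit methylcobalamin. Use lidocaine-free methylcobalamin, protected from light, against its matched vehicle. If you must use these ampoules, add a 40 mg/kg lidocaine hydrochloride group with matching excipients, although that tests only what methylcobalamin adds to lidocaine, and the 15 g ceiling could hide it.

Take presurgical baselines, confirm allodynia on day three, and randomise within each surgical group. Have someone else inject from covered syringes, since the solution is red. Habituate before both sessions, estimate 50% thresholds by the up-down method, and check motor function. A larger ipsilateral rise with lidocaine-free drug than with vehicle, with little change in shams and normal movement, would support acute relief.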